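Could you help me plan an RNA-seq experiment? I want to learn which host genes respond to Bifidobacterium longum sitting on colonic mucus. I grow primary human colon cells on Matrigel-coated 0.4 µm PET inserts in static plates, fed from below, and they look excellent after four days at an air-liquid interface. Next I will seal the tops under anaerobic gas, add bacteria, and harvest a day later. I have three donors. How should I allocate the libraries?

Your inserts have only proved themselves in air. On that support, anaerobic gas plus bacteria can kill or detach most cells, so you could end up sequencing injured survivors.

First change to 8 µm PET carrying an anchored collagen film. Large pores alone prevent confluence. Plasma-treat for 5 minutes, apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. Gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold for 30 minutes at 37 °C. Dry at 40 °C for at least 5 hours, rinse, mount on oxygen-impermeable inserts, disinfect, and coat with 1% Matrigel.

Evidence across donors is thin, so pilot all three through the full exposure beside standard inserts. Image whole membranes, since dead-cell percentages miss detached cells.

Once coverage holds, divide each donor's libraries equally between inoculated and bacteria-free anaerobic cultures, all on the composite. The support itself can raise IL-8 severalfold, which unmatched controls would attribute to your bacterium.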